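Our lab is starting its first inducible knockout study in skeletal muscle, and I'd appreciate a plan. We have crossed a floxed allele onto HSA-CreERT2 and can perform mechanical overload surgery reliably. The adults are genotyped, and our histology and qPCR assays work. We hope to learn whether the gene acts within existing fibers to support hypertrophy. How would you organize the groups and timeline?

The decisive choice is to induce only while satellite cells are quiescent. Dosing through overload sounds thorough, but their differentiating progeny also express this driver and seem to recombine, probably before fusing. Poor growth could then originate in either population.

1. Treat knockouts and Cre-negative controls with tamoxifen for five consecutive days, wait two weeks, and perform sham or overload surgery. Never resume dosing.
2. Determine recombination efficiency, e, in unoperated muscle.
3. Three to seven days after surgery, look for tamoxifen-dependent recombination in sorted myogenic cells, including those differentiating. Prolong the wait if you find it. The evidence is slim and reports conflict, so your own colony needs testing.
4. Stain for embryonic myosin at one week to identify new fibers, and compare fiber areas at two.
5. Measure what fusion restores, using in situ hybridization. About 1 − e × N0/N1 of myonuclei will be unrecombined, where N0 and N1 count nuclei per sham and overloaded fiber. Considerable re-expression means a negative result cannot rule out a role for the gene.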